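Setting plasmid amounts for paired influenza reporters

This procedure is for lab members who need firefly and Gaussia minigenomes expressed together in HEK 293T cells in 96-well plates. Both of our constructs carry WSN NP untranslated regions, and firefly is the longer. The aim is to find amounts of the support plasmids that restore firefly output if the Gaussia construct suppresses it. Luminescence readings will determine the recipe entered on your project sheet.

1. Begin with 50 ng each of PB1, PB2, PA, NP and each reporter. This is the baseline for every comparison.
2. Increase all four support plasmids in step, for example to 75 and 100 ng each. Joint increases raise firefly, whereas NP alone changes neither signal. Polymerase alone lowers raw expression, especially firefly, even though the normalised ratio looks more balanced.
3. Top up with pUC18 so that DNA load is identical across wells.
4. At every dose, transfect each reporter separately and both together, in quadruplicate. The separate wells show output without competition.
5. Measure both luciferases at 24 hours. Divide the paired firefly/Gaussia ratio by the separate-well ratio to express the imbalance. Joint titration lifts this value roughly tenfold, though recovery may remain partial.
6. Set all four raw signals beside their baseline values, because the ratio cannot show whether output has gone up or down.
7. Enter on your sheet the dose with the highest raw firefly in paired wells, recording it as a rescue when that signal exceeds baseline.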